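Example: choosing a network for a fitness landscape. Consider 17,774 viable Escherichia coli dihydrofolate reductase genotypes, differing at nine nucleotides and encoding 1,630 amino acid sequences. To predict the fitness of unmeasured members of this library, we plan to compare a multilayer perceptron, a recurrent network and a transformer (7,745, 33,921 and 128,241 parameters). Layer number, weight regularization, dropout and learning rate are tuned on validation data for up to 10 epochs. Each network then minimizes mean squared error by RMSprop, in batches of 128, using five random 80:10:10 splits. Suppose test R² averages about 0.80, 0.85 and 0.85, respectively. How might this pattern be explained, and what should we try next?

Let's follow a genotype through to its score. Nine nucleotides become three amino acids, with about eleven genotypes per protein. After random splitting, most test genotypes therefore have synonyms in training. That would flatter a claim about new proteins, but we want missing members of this same library, which will usually have measured synonyms too. The split suits our purpose, provided we stay among viable genotypes.

Next, growth becomes a fitness measurement and picks up noise that no network can predict. Two quite different architectures reaching 0.85, despite a nearly fourfold size difference, suggests that we have captured most of the learnable signal.

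Finally, we fit the models. Ten tuning epochs give about 1,100 updates, which could favour fast learners, though that is unlikely to hide a large gain on nine-position inputs. Size and architecture also change together, so the perceptron's deficit could reflect either.

We'd read this as a fairly simple landscape in which the larger networks capture somewhat more interaction structure and then plateau, probably near the noise limit. We'd choose the recurrent network, estimate the ceiling from replicate measurements or scatter among synonyms, and try a size-matched perceptron and a synonym-mean baseline. Learning curves would then show how few measurements we need.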